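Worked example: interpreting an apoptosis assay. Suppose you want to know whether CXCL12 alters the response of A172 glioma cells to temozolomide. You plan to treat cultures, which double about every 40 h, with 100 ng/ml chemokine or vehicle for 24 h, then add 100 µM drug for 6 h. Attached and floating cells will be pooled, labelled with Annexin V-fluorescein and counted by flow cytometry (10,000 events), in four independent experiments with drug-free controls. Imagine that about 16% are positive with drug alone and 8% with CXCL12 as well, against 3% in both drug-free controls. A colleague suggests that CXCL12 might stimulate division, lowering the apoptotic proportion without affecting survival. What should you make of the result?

Annexin V binds phosphatidylserine exposed on dying cells, and the cytometer reports the fraction of cells that are positive. Pooling attached and floating cells keeps the dying ones in the count. Because the result is a fraction, extra healthy cells could in principle lower it, so the colleague's idea deserves a quick calculation.

Division during the 24 h pretreatment cannot dilute drug-induced apoptosis, because the drug has not yet been added. Any extra cells made then are exposed along with the rest, and if they are equally vulnerable, the same percentage will die. Dilution has to occur during the 6 h of drug exposure.

With a 40 h doubling time, a culture grows by roughly 11% in 6 h. Even if CXCL12 doubled the division rate, growth would be roughly 23%, which would lower 16% positive to about 14.5%. Reaching 8% would require the population to more than double within those 6 h, which these cells cannot do. Dilution is much too small to explain the result.

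The drug-free controls are both at 3%, so CXCL12 has not shifted the background either. Subtracting that baseline, temozolomide adds 13 percentage points of positive cells on its own and 5 points after CXCL12. Provided the four experiments agree, you should conclude that CXCL12 pretreatment reduces temozolomide-induced apoptosis in A172 cells by about 60% at this time point.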